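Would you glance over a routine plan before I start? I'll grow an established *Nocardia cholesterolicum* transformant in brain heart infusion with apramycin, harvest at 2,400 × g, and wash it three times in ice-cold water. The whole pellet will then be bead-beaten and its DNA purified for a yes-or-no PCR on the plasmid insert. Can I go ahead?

Your opening steps resemble a competent-cell preparation, where handling that makes cells stick together can be costly. Cells within a clump are probably screened from added DNA and from an even pulse. That is the likely reason why this species can transform poorly after cold washes, and why I'd wash at room temperature for electroporation.

The loss, however, occurs when DNA has to get into living cells, and your plan has no such step. The plasmid is already inside, and bead-beating breaks up clumps along with the cells in them. Nor are you counting colonies or sampling a lumpy suspension.

Go ahead with the ice-cold washes as written, process the whole pellet, and run the PCR with your usual positive and negative controls.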